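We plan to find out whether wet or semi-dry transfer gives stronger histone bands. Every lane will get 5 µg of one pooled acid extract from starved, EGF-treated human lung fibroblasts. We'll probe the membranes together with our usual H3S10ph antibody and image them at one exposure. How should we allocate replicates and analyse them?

Variable numbers of mitotic cells would normally be the first worry, but pooling removes that variation.

You are reading quantity through one epitope, and molecules modified near an epitope can escape detection. Many H3S10ph antibodies ignore tails dimethylated at lysine 9, where the detectable EGF increase in these cells can lie. That isn't seen consistently across labs, so when measuring induction you should check with a peptide-validated H3K9me2S10ph antibody alongside.

To distort a ratio, however, the hidden fraction must differ between the things compared. Your lanes hold identical material. The antibody may well miss most of the phosphorylated H3, but it will miss the same share after either transfer.

Spend your replicates on independent transfers, starting with perhaps four paired runs. Keep the bands within the linear range, average the lanes on each membrane, and analyse the wet-to-semi-dry ratio across runs. Your usual H3S10ph antibody is sufficient for this comparison.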